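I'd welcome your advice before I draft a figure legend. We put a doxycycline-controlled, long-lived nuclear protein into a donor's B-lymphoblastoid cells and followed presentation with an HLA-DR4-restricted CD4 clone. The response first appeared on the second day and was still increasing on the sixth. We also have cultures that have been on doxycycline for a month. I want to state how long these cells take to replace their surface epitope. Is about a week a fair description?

That week includes building the antigen pool, so replacement may be much faster. Measure it in your month-old cultures, keeping doxycycline present. Treat them with 0.131 M citric acid and 0.066 M Na2HPO4, pH 3.1, for 20 minutes on ice, which can abolish class II recognition while sparing the cells. Neutralise, wash and reculture. Fix samples immediately and over the following hours and days, then plot (treated − background)/(untreated − background), using antigen-negative cells for background. Few epitopes have been validated, so confirm survival, a near-zero starting value and presentation of added peptide.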